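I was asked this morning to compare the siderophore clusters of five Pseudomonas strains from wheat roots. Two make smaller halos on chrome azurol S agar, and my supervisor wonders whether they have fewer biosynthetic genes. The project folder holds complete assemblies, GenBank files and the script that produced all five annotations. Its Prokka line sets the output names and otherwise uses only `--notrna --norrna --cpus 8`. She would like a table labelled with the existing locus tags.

My normal route would be to load the Prokka files into antiSMASH, and its weakness is that antiSMASH inherits whatever Prokka left out. By default, Prokka drops coding sequences that overlap its RNA predictions, so a questionable antisense tRNA can erase a conserved enzyme. With files like that, I would start again from bare DNA.

Could it have happened here? The script switches off the tRNA and rRNA searches, and it never requests the optional Rfam search. There were no predicted RNAs for a gene to collide with. I can use these files as they are, tags included.

I'll run `antismash --taxon bacteria --genefinding-tool none --cb-knownclusters --output-dir root1 root1.gbk`, repeat it for the other four, and line up the proteins by similarity and position. Any blank gets my routine tblastn search and a look between the flanking genes before I call it a loss.

If the two strains do lack something, I'll offer it as a lead. Smaller halos could also reflect slower growth or weaker expression.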